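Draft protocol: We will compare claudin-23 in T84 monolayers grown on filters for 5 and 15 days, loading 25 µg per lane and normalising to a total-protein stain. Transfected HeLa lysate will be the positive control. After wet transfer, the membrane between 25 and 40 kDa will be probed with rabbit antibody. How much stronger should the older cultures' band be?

Comments: Housekeeping proteins can change with differentiation, but your total-protein normalisation takes care of that concern.

More important, a size limit decides what counts before anything tests its identity. Limits modelled on familiar positives remove unfamiliar ones wholesale. When mammary progenitors are counted by the visible organoids they form, those making tiny clones are scored as absent.

Your strip sets such a limit, using the 32 kDa transfected protein as its model. Endogenous claudin-23 in T84 cells runs near 130 kDa, probably as an SDS-stable oligomer. Expect a bright control beside blank T84 lanes, which would hide any rise with age. A transfected control cannot establish the native position, and the high value itself rests on one antibody, so verify it in your preparation.

1. Resolve and transfer roughly 15–250 kDa, and image the uncut membrane.
2. Run two independent knockdowns beside a non-silencing control of matching age and confluence.
3. Accept bands that fall with both knockdowns, whatever their size, and check that junctional staining falls too.
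4. Compare those bands between days 5 and 15.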